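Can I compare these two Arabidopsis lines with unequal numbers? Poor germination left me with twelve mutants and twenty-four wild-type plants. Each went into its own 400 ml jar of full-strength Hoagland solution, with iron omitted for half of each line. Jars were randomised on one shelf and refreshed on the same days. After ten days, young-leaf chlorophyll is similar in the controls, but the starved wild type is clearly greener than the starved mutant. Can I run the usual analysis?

One plant per 400 ml jar means that every plant had the same manganese and zinc supply. Unequal numbers matter when plants share solution. Those metals enter through the induced iron-uptake system and appear to aggravate chlorosis, so the more crowded line gets less per plant and can look falsely tolerant. Your extra wild-type plants had their own jars, so that cannot explain the difference. Go ahead with a two-way analysis of variance suited to unequal group sizes, using jars as replicates. The genotype-by-iron interaction tests whether the mutant responds more strongly.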